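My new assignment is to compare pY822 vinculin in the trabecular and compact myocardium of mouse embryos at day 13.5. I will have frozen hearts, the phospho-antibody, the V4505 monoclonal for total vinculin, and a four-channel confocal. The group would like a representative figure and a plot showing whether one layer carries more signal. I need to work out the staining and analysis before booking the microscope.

The choice that matters most is where I measure. At this age pY822 is strong and mostly in cytoplasmic puncta, whereas V4505 shows adhesions. If I let V4505 define my regions, I will lose much of what I was asked to compare.

First, I will request homozygous Y822F embryos of the same age. The puncta depend on that residue, so this tissue lets me judge specificity without relying on overlap. If I cannot get it, I will use phosphatase-treated neighboring sections, which tell me that the signal needs phosphate but not which protein carries it.

Second, I will fix the cryosections in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain for pY822, total vinculin and alpha-actinin, choosing antibodies I can detect separately. Single-stain and no-primary slides go into the same batch.

Third, I will choose fields in the alpha-actinin channel, framing complete cells in both layers. Laser power and gain stay constant across samples and controls, with no saturation.

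Fourth, I will make thin projections of equal depth and look at each channel before merging. I expect dots with no V4505 counterpart, and they stay in both the figure and the data.

Fifth, I will set the pY822 threshold from the negative controls and apply it unchanged to both layers.

Sixth, I will outline whole cardiomyocytes, including their junctions, sum the background-corrected signal above threshold, and divide by the outlined area. V4505 can show readers where the adhesions are, but dividing by it pixel by pixel would not give a phosphorylated fraction.

Finally, I will average the fields for each layer and plot paired trabecular and compact values, one pair per embryo.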